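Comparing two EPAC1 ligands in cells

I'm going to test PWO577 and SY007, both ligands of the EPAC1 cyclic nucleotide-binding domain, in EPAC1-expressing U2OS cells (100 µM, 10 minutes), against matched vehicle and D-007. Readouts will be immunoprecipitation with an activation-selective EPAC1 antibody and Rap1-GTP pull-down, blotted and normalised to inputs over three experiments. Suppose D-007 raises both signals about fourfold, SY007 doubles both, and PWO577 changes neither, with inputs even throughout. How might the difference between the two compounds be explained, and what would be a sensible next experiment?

Binding to the cyclic nucleotide-binding domain does not guarantee activation. A ligand must reach EPAC1 and then stabilise the open conformation that exposes its catalytic region, and the two compounds could differ at either step.

If the interpretation later proved wrong despite good controls, one candidate would be nonspecific unfolding at 100 µM. This could expose the antibody's epitope while leaving inputs even. However, unfolded EPAC1 would not load Rap1 with GTP, so SY007 would also need a separate action that happened to raise Rap1-GTP by the same amount. That is much less likely than real activation. Substantial unfolding by PWO577 is also unsupported, since antibody capture, basal Rap1-GTP and inputs are all unchanged.

A second possibility is that SY007 acts indirectly by raising cellular cAMP, which would increase both signals. The controls cannot exclude this, although direct action is the simpler explanation for a known ligand of that domain.

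The most plausible blind spot is intracellular exposure. D-007 shows that the cells and assays respond, but says nothing about whether enough free PWO577 reaches EPAC1 within ten minutes. Poor entry, limited solubility or protein binding could readily make an agonist appear inactive.

The likeliest reading is that SY007 activates cellular EPAC1, less strongly than D-007 at the doses tested, while PWO577 either binds without activating or fails to occupy enough of the protein in cells. A sensible next experiment is a concentration series of each compound in a fluorescent nucleotide-exchange assay with purified EPAC1 and Rap1, both alone and with submaximal D-007. Activation by PWO577 there would point to poor cellular exposure, whereas inhibition overcome by more D-007 would indicate competitive antagonism. Activation by SY007 would confirm direct action, and a plateau below the D-007 maximum would establish partial agonism.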